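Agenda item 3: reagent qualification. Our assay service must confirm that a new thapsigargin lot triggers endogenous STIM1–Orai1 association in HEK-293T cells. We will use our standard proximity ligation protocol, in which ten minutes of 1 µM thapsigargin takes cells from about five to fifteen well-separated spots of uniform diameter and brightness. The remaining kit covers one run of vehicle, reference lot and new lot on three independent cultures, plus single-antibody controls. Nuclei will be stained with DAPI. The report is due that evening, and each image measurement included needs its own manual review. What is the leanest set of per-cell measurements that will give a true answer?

Each proximity ligation spot is an amplified product of one detection event, so increased STIM1–Orai1 association should appear as more spots. Counting could conceal a real response if clustering at junctions between the endoplasmic reticulum and plasma membrane caused neighbouring products to merge. Area or integrated intensity would then carry information that the count had lost. Under this protocol, however, spots remain well separated and uniform at about fifteen per cell. Total area and intensity are therefore approximately the count multiplied by a constant, and each would add review time without adding evidence.

A false increase could arise from nonspecific antibody or probe binding. The single-antibody controls reveal probe background, while vehicle samples from the same cultures establish the baseline with both antibodies present. A failed ligation or amplification could make a good lot appear inactive, but the reference lot would fail alongside it. These explanations are already covered by the planned run.

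Larger cells could also contain more spots, which might suggest normalising to cell area. Ten minutes is too short for appreciable growth or a substantial change in protein abundance, and the treatments share the same cultures, so size cannot plausibly explain a threefold rise. DAPI is needed to identify cells and assign spots to them, but nuclear size and brightness have no bearing on the question.

The expected difference of about ten spots is large relative to counting noise once a few dozen cells per condition are averaged. The three cultures provide the independent replicates, enough to confirm activity at the working concentration.

Measure only the number of spots per cell, using DAPI to identify cells. Report the mean for each condition in each culture, and pass the new lot if it reproduces the reference lot's roughly threefold rise over vehicle, with single-antibody controls near blank. This single measurement is very likely to be sufficient.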